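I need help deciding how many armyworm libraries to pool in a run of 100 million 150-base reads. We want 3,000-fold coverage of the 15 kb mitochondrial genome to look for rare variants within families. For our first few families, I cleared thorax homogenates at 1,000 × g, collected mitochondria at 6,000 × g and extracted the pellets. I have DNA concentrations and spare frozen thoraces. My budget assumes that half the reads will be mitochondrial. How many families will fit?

The answer depends on your mitochondrial fraction, which could be below 1%. Much moth thorax nuclear DNA escapes the first spin and sediments at 6,000 × g, so those extracts are probably no better than total DNA.

1. Homogenize spare thoraces, set some homogenate aside, and clear the rest at 1,000 × g. Run all spins cold for 10 minutes.
2. Divide the supernatant among 2,000, 4,000, 6,000 and 8,000 × g, since the best force is uncertain for your species. Harvest each resulting **supernatant** at 13,000 × g.
3. Measure ΔCt = Ct(single-copy nuclear) − Ct(mitochondrial) in the pellets, homogenate and existing extracts. Calculate E = 2^(ΔCt of fraction − ΔCt of homogenate), and use the force giving the highest final E with adequate yield.
4. Predict the read fraction as f = Ep/(1 − p + Ep), where p is the unenriched fraction. Confirm it with shallow sequencing, because qPCR can overpromise.

Each family needs 300,000 mitochondrial reads, so capacity is about 333 × f. A plausible enriched fraction of one quarter allows roughly 80 families before duplicates and uneven pooling. At 1%, only three fit.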